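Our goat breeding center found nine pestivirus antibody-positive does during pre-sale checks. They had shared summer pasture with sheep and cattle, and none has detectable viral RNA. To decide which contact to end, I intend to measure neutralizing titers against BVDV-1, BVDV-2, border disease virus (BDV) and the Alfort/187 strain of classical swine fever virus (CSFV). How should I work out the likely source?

Neutralizing titers arise from antibodies recognizing a particular strain's surface, so one strain cannot speak for all CSFV. After infection with a CSFV-related ovine pestivirus, sheep sera can rank genotype 2 CSFV first, BDV second and genotype 1, including Alfort/187, lower still. Goats might likewise be mislabeled as BDV cases, although that is an extrapolation. Include two genotype 2 strains from the outset, ideally with the ovine virus. Compare each species' highest titer, requiring a fourfold lead. Refer any CSFV lead to the veterinary authority, and confirm by sequencing if RNA turns up.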